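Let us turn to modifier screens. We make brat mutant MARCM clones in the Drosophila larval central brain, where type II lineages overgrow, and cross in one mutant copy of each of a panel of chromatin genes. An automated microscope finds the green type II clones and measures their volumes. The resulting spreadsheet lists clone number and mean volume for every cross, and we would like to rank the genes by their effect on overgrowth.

What has the software actually found? It has found lineages without GAL80 activity. Some recombined, but others descend from neuroblasts that heritably turned off an intact tub-GAL80, and those still have a good copy of brat. Some chromatin mutations reduce that background even when heterozygous. Remove a few small false clones, and your mean volume rises. You have discovered an enhancer that does nothing to growth.

The essential remedy is to genotype each object. Reserve a channel for Brat staining or for a GAL4-independent marker distal to the FRT on the GAL80 arm. True clones lose that marker. Another UAS color is useless, since it lights up both kinds.

Second, build the stocks with a single GAL4, because an additional copy increases background. You can add another GAL80, provided both lie beyond the FRT on the same arm, but do not count on a complete cure.

Third, for every cross, count neuroblast clones per lobe in siblings you never heat-shocked, using the same lineage criteria and keeping the zeros. Ideally, examine shocked larvae lacking FLP too, because leaky FLP makes real clones. Match insertion, age, food, temperature, and genetic background, and stay in the central brain, since the optic lobe will look misleadingly clean.

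Fourth, let the software assign genotype without using volume. Rank on verified clones, including small ones, and list the failures for each cross.

What if verification is impossible? Divide background clones per lobe by induced clones per lobe to get f. Subtract f times the wild-type clone mean from your observed mean, and divide by one minus f. Bootstrap whole brains, and present this next to the raw value as a sensitivity analysis. You are assuming normal heterozygotes and a background unaffected by induction. Because brat tumors can themselves raise background, that second assumption is shaky here, so confirm your hits with the marker.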